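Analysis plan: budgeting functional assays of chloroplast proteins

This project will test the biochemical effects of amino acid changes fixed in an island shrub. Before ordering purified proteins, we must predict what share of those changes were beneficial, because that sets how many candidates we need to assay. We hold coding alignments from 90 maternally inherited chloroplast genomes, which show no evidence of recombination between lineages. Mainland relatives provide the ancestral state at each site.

We will diagnose the selective regime before choosing which polymorphisms enter the estimate, and retain those above 75% frequency if hitchhiking dominates. In a fully linked genome, sweeps fix slightly damaging mutations alongside useful ones. The customary 15–75% window misses this relaxed constraint, so it could overstate the beneficial share and leave us ordering too few proteins.

**Tabulation.** We will count non-synonymous and synonymous derived variants, pA(i) and pS(i), found in exactly i genomes. The classes will be low (under 15%), medium (15–75%) and high (over 75% but unfixed).

**Summaries.** Each class receives R = ΣpA/(ΣpS + 1), together with WA and WS, the averages of i × pA(i) and i × pS(i) across all its values of i, including empty ones.

**Diagnostics.** We will calculate:

- D1 = R(low) − R(medium).
- D2 = WA(medium) − WA(high).
- D3 = 2WA(high) − WA(medium) − WS(high) × R(all polymorphisms).

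Bootstrapping entire sequences will provide percentile intervals for D1 and bias-corrected accelerated intervals for D2 and D3.

**Decision.** A clearly positive D1 shows susceptibility to hitchhiking. If a positive 15–75% estimate also supports sweeps, we will use all unfixed variants from 15% upward, although the advantage is less certain if D3 is also large. D1 near zero with negative D2 and positive D3 indicates clonal interference, for which we will use 15–75%. Strongly negative D2 with D3 at or below zero indicates background selection regardless of D1. Both windows may then fall far short, and we will consider asymptotic McDonald–Kreitman extrapolation, which corrects for deleterious polymorphisms only.

**Budget input.** The beneficial share is a/kA, where a = kA − kS × PA/(PS + 1), k counts fixed differences and P counts polymorphisms in the window. We will present counts and budgets under both windows.

**Limitations.** These rules derive from simulations of short, fully linked sequences at constant population size and give only directions of bias. Demographic change and synonymous selection were untested, and an island bottleneck might resemble clonal interference.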